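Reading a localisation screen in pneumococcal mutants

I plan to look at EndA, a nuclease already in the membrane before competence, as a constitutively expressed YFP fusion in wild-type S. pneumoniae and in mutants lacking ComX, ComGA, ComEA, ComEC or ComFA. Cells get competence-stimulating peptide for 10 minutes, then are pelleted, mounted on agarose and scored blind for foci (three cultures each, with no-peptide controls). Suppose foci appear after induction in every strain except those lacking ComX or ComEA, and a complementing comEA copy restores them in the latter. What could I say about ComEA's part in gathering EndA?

You could say that ComEA is required to gather EndA into foci during competence, and that it does so without needing ComGA, ComEC or ComFA.

Foci are lost when comEA is deleted and return when it is supplied again, which ties the defect to ComEA itself and excludes a polar effect on the neighbouring comEC. The ComX result fits, because comEA is a late competence gene that needs this sigma factor for expression. Since EndA-YFP is made constitutively, the foci are best read as redistribution of protein already in the membrane. The no-peptide controls undergo the same pelleting and mounting, so handling alone does not explain them.

The foci that persist in the other three mutants show that clustering needs neither the pilus, the import channel nor the translocase, and so does not depend on DNA transport. A reasonable model is that the DNA receptor ComEA recruits the nuclease to uptake sites. Whether the two proteins touch directly or act through a partner would take an interaction assay to establish.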